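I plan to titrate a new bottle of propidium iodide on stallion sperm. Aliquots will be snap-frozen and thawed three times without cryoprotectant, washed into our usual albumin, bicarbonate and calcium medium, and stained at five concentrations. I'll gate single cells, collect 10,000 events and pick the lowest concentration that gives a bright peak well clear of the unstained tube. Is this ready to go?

Best answer: Whenever only singles are counted, I ask whether the rejected events hide a different population. If they do, the histogram describes a skewed subset, however many events you collect.

Your medium makes the question reasonable. Fresh, motile stallion sperm stick head to head in it, while dead ones tend to remain separate. The gate then removes living cells preferentially, and viability comes out far too low.

For that sorting to occur, there must be live swimmers in the tube. Repeated snap-freezing without cryoprotectant kills yours before they ever meet the medium. There is no living fraction to lose, and the single dead cells are exactly the ones whose brightness you want to know. Stain the five tubes, use your normal gate and choose the concentration as planned.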